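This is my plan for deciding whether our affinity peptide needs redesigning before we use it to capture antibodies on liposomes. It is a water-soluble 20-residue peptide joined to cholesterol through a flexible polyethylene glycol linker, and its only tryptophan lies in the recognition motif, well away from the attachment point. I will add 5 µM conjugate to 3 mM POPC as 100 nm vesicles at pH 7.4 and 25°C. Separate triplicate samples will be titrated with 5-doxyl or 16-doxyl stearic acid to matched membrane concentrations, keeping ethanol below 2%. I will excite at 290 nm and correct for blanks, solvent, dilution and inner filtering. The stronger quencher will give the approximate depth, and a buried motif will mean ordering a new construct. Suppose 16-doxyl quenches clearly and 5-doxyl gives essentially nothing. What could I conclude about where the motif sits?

A tryptophan near the bilayer centre should be quenched more by 16-doxyl, but could it escape 5-doxyl altogether? The labels' nominal depths differ by about a nanometre, which is also roughly their quenching range, and both move widely. At matched concentrations, I would expect a buried residue to feel both. Essentially nothing from the shallow probe fits burial poorly, especially for a soluble peptide whose polar residues would have to follow the tryptophan into the membrane. Cholesterol anchors the far end of a flexible linker and need not pull the motif in.

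My corrections cover solvent, dilution and inner filtering. With one conjugate per 600 lipids, crowding should also be slight. Could free probe quench an exposed tryptophan by collision? Even 10 mol% probe is only about 0.3 mM overall, and most will enter the vesicles. With a fluorescence lifetime near three nanoseconds, diffusion-controlled quenching would remove only about 1% of the signal if all of it stayed in water. Clear quenching therefore requires something that keeps probe and tryptophan close.

That can happen without burial. The doxyl group is somewhat polar, and near the end of a flexible chain it can bend back to the surface. A fatty acid could also associate with the recognition motif itself, placing its tail label against the tryptophan while the label near the carboxylate stays away. With tens of probe molecules per peptide, occupying most motifs would hardly change the membrane concentration I had matched. Either route could make an accessible motif look deep and send me off to replace a working construct, although association better explains such complete selectivity.

I could not assign a depth from this result. I am fairly sure it would not establish burial, though much less sure of the mechanism, and it would not prove exposure either. I would hold the redesign and measure antibody capture on probe-free liposomes by flotation, against liposomes lacking the conjugate, letting that decide whether I need a new construct.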